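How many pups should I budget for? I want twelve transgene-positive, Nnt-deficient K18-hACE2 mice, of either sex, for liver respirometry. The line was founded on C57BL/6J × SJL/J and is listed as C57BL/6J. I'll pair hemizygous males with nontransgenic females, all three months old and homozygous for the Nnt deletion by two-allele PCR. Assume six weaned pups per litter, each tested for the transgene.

Best answer: People usually worry about losing half the yield to the wrong sex, but you can use both.

The other thing that could shrink your numbers is counting on a strain's characteristic allele in a line of mixed descent. K18-hACE2 mice described as C57BL/6J can have intact Nnt, probably inherited from the founders, so ordinarily each needs testing before it counts as deficient.

For a pup to inherit that allele, though, a parent must have it. Your sires and dams are all verified deletion homozygotes, so their offspring will be too.

That leaves only the transgene, which goes to half the pups. Four litters give twelve usable mice on average, and six give a sensible margin. Run your transgene test as planned, skip individual Nnt testing, and record the pups as deficient on the strength of their parents' genotypes.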